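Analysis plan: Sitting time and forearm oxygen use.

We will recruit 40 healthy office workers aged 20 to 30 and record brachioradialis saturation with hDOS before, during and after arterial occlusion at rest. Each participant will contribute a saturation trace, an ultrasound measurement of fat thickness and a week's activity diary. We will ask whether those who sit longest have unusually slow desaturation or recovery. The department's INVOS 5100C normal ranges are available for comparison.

Reference values. Participants will be judged only against values matched for instrument, probe geometry and muscle. The INVOS ranges would label healthy people as slow, because hDOS registers roughly half the rate of fall, or less, and a slower recovery. At 2.5 cm separation with about 4 mm of fat, we anticipate a baseline around 70%, an initial decline of 4 points per minute and recovery of 1 point per second.

Outcomes. We will extract the first-minute slope, minimum and recovery rate from a 3-minute occlusion at systolic pressure plus 50 mmHg, with loss of the finger pulse confirmed.

Preliminary check. A few volunteers will complete this protocol before enrolment. Any outside value will be retained only if it agrees with theirs within the between-person scatter.

Comparability. Fat thickness will be reported against sitting time, since groups that differ in fat may not compare fairly.

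Primary analysis. We will regress each rate on sitting time within the hDOS cohort, and apply no INVOS cutoff.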